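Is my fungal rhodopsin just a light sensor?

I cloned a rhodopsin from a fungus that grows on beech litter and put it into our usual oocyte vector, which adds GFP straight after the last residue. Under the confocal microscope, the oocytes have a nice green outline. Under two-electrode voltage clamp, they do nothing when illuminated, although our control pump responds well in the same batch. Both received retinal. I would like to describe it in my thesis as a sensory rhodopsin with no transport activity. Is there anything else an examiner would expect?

Best answer: For now, your result is "undetermined". A fluorescent protein attached directly to the C terminus can abolish the current of a perfectly good pump. The green outline tells you where the fusion sits, but it cannot tell you whether it works. Even a small epitope can have the same effect, so switching to one would settle nothing.

The essential move is to test two more constructs beside your current one.

1. Make the rhodopsin with its native C terminus and no tag. This removes any interference, although it may still be silent if too little reaches the surface.
2. Make a version that also addresses delivery. Trim any predicted N-terminal targeting peptide. Then join, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, your candidate, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. The trafficking signal must lie between the rhodopsin and the tag.
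3. Inject about 30 ng of each cRNA into separate oocytes from one batch. Give them two to three days at 16°C in 1 µM all-trans-retinal.
4. Measure light responses between −120 and +30 mV, again including your control pump.
5. Compare the groups. Current that appears on simply deleting GFP implicates the tag. If the leader raises both surface fluorescence and current, delivery was probably limiting.
6. Check any current with N-methyl-D-glucamine in place of sodium and aspartate in place of chloride. Proton pumping should persist and stay outward across roughly pH 5.6–8.8, shrinking in acid and at negative voltages. Reversal suggests a channel, so recheck the clone, especially the conserved helix III arginine.

If everything stays silent, try an independent transport assay on untagged protein before writing "no transport".

Many rhodopsins tolerate direct fusions, and this design rests on essentially one algal protein. Your side-by-side recordings will show whether it helps a fungal one.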